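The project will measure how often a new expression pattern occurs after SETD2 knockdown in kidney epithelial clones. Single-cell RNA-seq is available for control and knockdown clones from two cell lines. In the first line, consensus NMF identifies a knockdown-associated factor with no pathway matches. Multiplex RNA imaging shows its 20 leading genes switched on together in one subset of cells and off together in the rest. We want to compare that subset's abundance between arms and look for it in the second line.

We will analyze this factor as an ordinary shared program. A factor without annotation needs different handling when its genes are weakly coexpressed, since its high-usage cells may each express different genes and have no common state. The imaging rules that out here by showing the leading genes together in the same cells. Testing for a variability axis against shuffled factors would therefore not change our reading.

We will normalize usage to sum to one per cell and fix a threshold for positive cells before comparing arms. We will calculate the positive fraction in each clone, then compare knockdown with control using clones as replicates. Routine checks will cover sequencing depth, batch, and sensitivity to the threshold.

The second line will be factorized separately. Because this program has a consistent signature, overlap among top genes and correlation of gene loadings are suitable measures of replication. We will name the state after its leading markers and describe its function as unknown until it has been tested directly.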